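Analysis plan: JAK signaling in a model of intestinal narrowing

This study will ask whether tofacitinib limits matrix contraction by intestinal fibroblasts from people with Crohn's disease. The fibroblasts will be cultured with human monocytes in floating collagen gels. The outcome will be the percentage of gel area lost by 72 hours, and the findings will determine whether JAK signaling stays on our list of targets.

Addition time will be analyzed as a separate factor. In attached gels of healthy monocytes and skin fibroblasts, 1 µM tofacitinib is strongly inhibitory when introduced at 24 hours but not at the outset. Nobody can assume that this extends to floating gels or patient cells, but a starting dose alone could cost us a valid target.

Each donor's gels will receive vehicle, 1 µM at 0 hours, 1 µM at 24 hours, 1 µM at both times, or 2 µM at 0 hours to match the repeated total. Solvent and handling will be equalized. Within each donor, inhibition will be calculated as 100 × (1 − treated area loss / vehicle area loss). Schedules will not be pooled, and parallel gels will provide viability and phospho-STAT3 measurements.

An effective starting dose will be retained. If it fails while delayed and repeated dosing succeed, we will suspect waning activity and delay or replenish. Success with delay alone will fix dosing at 24 hours. If every schedule fails, JAK will remain a candidate until phospho-STAT3 suppression is verified.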